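**Pectin staining in relatives of Arabidopsis**

Assays read low when something stands between the reagent and its target. A peptide from bacterial reactor cultures can almost vanish from an acid-based measurement, probably because it sits inside membrane bubbles that resist extraction. Dissolving the sample in detergent and running a gel shows that it is there.

Coarse cellulose powder can also disappoint, giving too little glucose after an hour in strong acid that is ample for finer grades. The acid probably penetrates its dense packing slowly, and milling followed by longer swelling recovers more.

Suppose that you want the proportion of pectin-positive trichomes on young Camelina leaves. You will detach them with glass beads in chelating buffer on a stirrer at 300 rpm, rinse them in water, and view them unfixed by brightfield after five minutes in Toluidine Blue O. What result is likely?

A brief treatment of unbroken material risks measuring entry instead of content. An intact trichome could shield pectin as the bubble shields peptide, or slow the dye as the powder slows acid. Suspect a low count that misrepresents the walls as pectin-poor.

Stirred Arabidopsis trichomes are mostly pale at five minutes and pink-purple after an hour, whereas vortexed ones colour promptly, probably through injury. Try time before disruption, and establish the timing for Camelina as follows.

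1. Mix equal volumes of suspension and 0.02% dye, and keep it dark at room temperature.
2. Score all whole trichomes at 5, 30, 60 and 120 minutes, alongside a vortexed control.
3. Allow an hour provisionally, and adopt a time at which the stained fraction has stopped rising.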